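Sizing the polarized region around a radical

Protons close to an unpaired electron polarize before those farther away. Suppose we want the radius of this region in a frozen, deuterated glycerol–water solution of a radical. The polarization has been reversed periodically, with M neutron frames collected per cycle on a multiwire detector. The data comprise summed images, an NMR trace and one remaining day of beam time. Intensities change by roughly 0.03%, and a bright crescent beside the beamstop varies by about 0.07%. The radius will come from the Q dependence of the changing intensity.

The crescent varies far too much to be reporting transmission. For 3 mm of 94% deuterated material, ΔT/T ≈ 0.1ΔP, so a bulk polarization change of 10⁻⁴ would produce only 0.001%. Make this comparison using the NMR trace, and do not normalize frames by the crescent.

The likely source is the detector, whose pixels can oscillate in step with the framing. Because the phase advances between rows, broad illumination largely cancels the effect. A concentrated leak does not, and its modulation travels along the wires, creating a background that grows toward low Q. This distorts the very curve that determines the radius, however many cycles are summed.

Spend the remaining day on matched solvent, reproducing the microwave cycle, trigger, frames and geometry, and aiming for comparable statistics. Leakage should normally be minimized first, but here the beamstop must stay where it was for the sample.

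With both runs on one scale, subtract each run's cycle mean to obtain Z(Q,k) for frame k. This disposes of static scattering only. Condense each result into C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M), adding harmonics only if the residuals demand them.

Next, plot atan2(S,C) for bright pixels and look for regular row-to-row steps, which point to the detector. Radial averages from strips through the crescent and strips away from it provide another test, since isotropic scattering makes them equal.

Now form C(sample) − C(solvent) and S(sample) − S(solvent) at each Q, and fit the radius to these differences. Both are needed because the background can be out of phase with the signal.

Finally, since subtraction presumes an unchanged detector, fit the sample's Z separately with the structural model, polarization-dependent incoherent scattering constrained by NMR, and a smooth background in Q and time. A flat offset is inadequate. The gap between the two radii is a systematic uncertainty.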